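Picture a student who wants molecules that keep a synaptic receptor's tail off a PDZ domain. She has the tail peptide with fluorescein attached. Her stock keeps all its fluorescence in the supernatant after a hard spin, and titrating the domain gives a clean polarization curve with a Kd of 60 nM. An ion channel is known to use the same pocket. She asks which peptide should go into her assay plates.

She should use the one she has. When would we borrow another partner as the tracer? We would do so if our own peptide bound weakly, leaving most of it free, or became insoluble with a dye attached. Then we would label a tighter, soluble competitor and keep ours unlabeled as the displacement control. But her labeled tail stays dissolved and binds at 60 nM, so the channel offers nothing she needs. She mixes 10 nM tracer with 65 nM domain, binding about half the tracer, checks displacement with unlabeled tail, and starts screening.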